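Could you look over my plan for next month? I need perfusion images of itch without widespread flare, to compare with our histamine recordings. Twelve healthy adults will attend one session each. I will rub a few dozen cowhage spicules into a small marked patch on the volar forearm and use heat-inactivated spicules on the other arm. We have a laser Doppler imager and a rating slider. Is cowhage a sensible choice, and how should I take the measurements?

A hasty verdict would reject cowhage because it can cause a large flare. That happens when extract is injected, probably because it reaches deeper mechano-insensitive C-fibres. You are applying spicules, which normally produce itch with only about 1 cm² of dilation, so go ahead with your stimulus.

Keep the inactivated spicules as your control, and leave at least 10 minutes between applications. Image a field of about 4.5 × 4.8 cm from 30 cm, first at baseline and then 1.5 and 3.5 minutes after application. Have participants score itch and pain separately from 0 to 10, every 10 seconds for 6 minutes.

For each later scan, count the pixels that rise beyond baseline noise and multiply by the area of one pixel. Report the larger value. Begin with about 1 cm² as the boundary for widespread flare, and adjust it using your control sites and histamine recordings, since a purely local response can run slightly over.

That boundary rests on little data and people vary, so run a short pilot. Look again at any trial with spreading dilation or an itch peak under 1.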